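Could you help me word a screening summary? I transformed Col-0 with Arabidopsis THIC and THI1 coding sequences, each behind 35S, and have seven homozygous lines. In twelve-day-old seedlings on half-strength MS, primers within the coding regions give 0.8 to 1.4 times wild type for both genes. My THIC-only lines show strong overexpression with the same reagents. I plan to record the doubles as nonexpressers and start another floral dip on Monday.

Keep the seven lines and postpone the dip. I would write: "Total THIC and THI1 transcripts are near wild type. The transgenes may be active and free thiamin substantially elevated, pending transgene-specific and metabolite measurements."

Your primers add native and transgenic RNA together. When both genes are introduced, the native copies appear to be turned down, so a line with over ten times the normal free thiamin can give exactly your readings. Thiamin pyrophosphate (TPP) represses native THIC through its riboswitch. THI1 has no riboswitch but can also drop, for unknown reasons, so its normal total is no evidence of silencing either. Your THIC-only plants are a poor guide because single-gene lines usually overexpress visibly while gaining little vitamin.

Use Monday to start this instead.

1. Sow the doubles with Col-0, and harvest each plate for both RNA and metabolites at a fixed hour.
2. For each gene, pair a coding-region primer with one in a transcribed, construct-only region. Col-0 must give no signal. Run your existing assays alongside.
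3. Express totals relative to Col-0, and transgene signals relative to a weak but confirmed overexpressor of that gene. Never subtract across these scales.
4. Split each extract, treat one half with phosphatase, and measure thiamin, its monophosphate (TMP), TPP, and the precursors HMP and HET by LC–MS/MS. The increase after treatment gives the phosphorylated pools.
5. Verify that the molar sum of thiamin, TMP, and TPP matches thiamin after treatment. Report this total B1 separately from free thiamin, since it may rise much less or not at all.

Suspect silencing where transgene RNA is absent and the metabolites resemble Col-0. Plentiful HET with depleted HMP instead suggests inadequate pyrimidine supply.

Native repression in these lines rests on limited, indirect evidence, so assay a native-only untranslated region before claiming it in your summary.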